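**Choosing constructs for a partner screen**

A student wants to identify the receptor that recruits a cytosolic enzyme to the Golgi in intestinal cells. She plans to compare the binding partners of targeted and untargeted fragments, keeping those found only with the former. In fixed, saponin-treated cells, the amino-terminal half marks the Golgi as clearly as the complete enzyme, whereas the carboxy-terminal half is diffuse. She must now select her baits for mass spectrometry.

The screen depends on classifying the baits correctly, which these images cannot do. Permeabilization can drain unbound enzyme, leaving a fragment that has lost most of its recruitment looking normal. A diffuse fragment alongside it offers no assurance, and processing can itself remove real Golgi signal. Her positive bait might barely bind the receptor, while her negative bait might bind it well.

She should first express fluorescent versions at matched, near-endogenous levels and collect unsaturated confocal images of living cells, with dim cytosol detectable. An independent Golgi marker defines the mask, starting at that channel's mean plus five standard deviations. After background subtraction, she calculates:

Percent targeted = 100 × summed signal in the mask / summed signal in the cell.

About 20–30 cells per construct, from independent transfections, should be compared with the complete enzyme and free fluorescent protein. A good positive bait approaches the first, and a good negative bait approaches the second. Processing effects differ among proteins and laboratories, so she should also compare each fragment's live and fixed appearance.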